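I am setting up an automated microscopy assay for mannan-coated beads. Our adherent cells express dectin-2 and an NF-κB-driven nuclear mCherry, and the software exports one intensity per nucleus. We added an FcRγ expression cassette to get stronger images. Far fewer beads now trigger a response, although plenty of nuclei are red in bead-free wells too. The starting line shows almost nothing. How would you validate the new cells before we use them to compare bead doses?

Each nucleus accumulates mCherry in response to whatever its receptors have encountered, including high-mannose glycans in the culture itself. Extra FcRγ can turn that weak recognition into visible output. Your bead-free wells are therefore probably stimulated, and treating them as resting would exaggerate spontaneous activity. This explanation has little testing across cell lines, so check it in yours.

1. Image the starting line beside cells with dectin-2 alone, FcRγ alone and both. This tells you whether the redness needs the receptor, though it cannot prove binding.

2. Give most attention to competition. Keep matched wells in normal medium, 25 mM mannose or 25 mM galactose for about 48 hours, then image after a 16-hour mock stimulation with the sugars still present. Mannose fills the binding site without clustering receptors, and galactose is your nonbinding control. A brief treatment would mislead you because old mCherry persists.

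3. Verify that mannose leaves an unrelated route to the reporter intact, such as dectin-1 if present, to check for metabolic effects.

4. If only mannose dims the nuclei, report likely self-recognition. The ligand could be on the same cell, on neighbors or in serum. Leftover redness could reflect incomplete blocking, old protein or spontaneous signaling.

5. Test dose discrimination, which can worsen even as images brighten and EC50 falls. For cells with and without the cassette, measure about 100,000 nuclei across nine or ten bead doses spanning zero to saturation. Bin the intensities and calculate H(dose) + H(intensity) − H(dose, intensity), with H = −Σp log₂p. The maximum over dose probabilities is the channel capacity.

6. Remove the upward bias from sparse bins by resampling at several sizes N and extrapolating capacity linearly to 1/N = 0. Pick a bin count where estimates level off and scrambled dose labels yield almost zero bits.

7. Compare the variance of the per-dose means with the mean of the per-dose variances. If only the latter grew, the cassette added noise without adding signal.

Use whichever line has the greater capacity for your dose comparisons.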